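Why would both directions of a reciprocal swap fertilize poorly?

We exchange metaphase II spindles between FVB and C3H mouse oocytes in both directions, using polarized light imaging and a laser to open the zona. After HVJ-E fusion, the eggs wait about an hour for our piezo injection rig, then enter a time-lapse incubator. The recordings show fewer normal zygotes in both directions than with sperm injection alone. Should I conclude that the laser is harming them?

Blaming the laser would overlook the wait that both directions share. Spindle exchange itself can activate eggs, HVJ-E notwithstanding, so some may leave metaphase II while queuing for sperm.

Book both rigs together. Inject intact recipients, immediately give them 5–10 minutes in 2.5 µM cytochalasin B, swap spindles, fuse without delay, and rinse well. This can bring normal fertilization near injection-only levels. Not every lab sees a benefit, so try both sequences within sessions, holding egg age and laser settings constant, and score two pronuclei plus a second polar body.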